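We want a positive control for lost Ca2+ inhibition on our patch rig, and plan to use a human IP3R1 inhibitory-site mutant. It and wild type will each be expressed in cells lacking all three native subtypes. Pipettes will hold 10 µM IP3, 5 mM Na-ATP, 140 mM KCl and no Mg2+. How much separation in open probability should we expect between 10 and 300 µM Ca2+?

Most people would ask whether native subunits could mix with the mutant and dilute its phenotype, but your host has none.

I would look at the background against which the defect must show, because it includes a modulator in great excess. Some defects appear only while a modulator is partly engaged, and vanish once it saturates. For IP3R1, free ATP tunes the Ca2+ response with a midpoint near 150 µM, and you have no Mg2+ to bind any of your 5 mM.

So you may see no separation at all, and blame a sound rig or construct. This is known for one inhibitory site, and is a reasonable suspicion if yours is another. The suggestion that ATP uncovers a backup inhibitory site has not been tested.

Saturating ATP can erase this phenotype completely, and adjusting IP3 won't bring it back. Establish your control at 100 µM Na-ATP and 1 µM IP3. Expect wild-type open probability to peak at roughly a quarter, around 1–10 µM Ca2+, and look for the mutant to stay more active at 30, 100 and 300 µM. So little ATP buffers Ca2+ poorly, so use a suitable chelator and measure the free concentration. Keep 5 mM ATP as a second condition, to see whether the gap closes.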